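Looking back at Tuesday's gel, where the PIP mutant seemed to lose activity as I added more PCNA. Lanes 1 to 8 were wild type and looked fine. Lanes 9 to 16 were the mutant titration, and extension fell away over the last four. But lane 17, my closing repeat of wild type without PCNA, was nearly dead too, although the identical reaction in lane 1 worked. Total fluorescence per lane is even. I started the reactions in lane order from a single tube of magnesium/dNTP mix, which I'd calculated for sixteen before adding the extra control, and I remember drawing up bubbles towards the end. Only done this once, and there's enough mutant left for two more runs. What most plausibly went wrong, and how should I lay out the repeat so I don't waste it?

You most plausibly ran out of magnesium/dNTP mix. The bubbles and failed lane 17 both fit, so this gel isn't evidence that PCNA inhibits the mutant.

1. Make fresh start mix for 22 reactions.
2. Before using any mutant, test wild type immediately and after a wait matching Tuesday's run. If only the later reaction fails, suspect decay and assemble smaller batches.
3. Repeat with wild type and mutant interleaved, PCNA concentrations shuffled and PCNA buffer volume equalised.
4. Put wild type without PCNA first, midway and last, and halve the volumes if you can pipette them accurately.

If the controls hold but the mutant still declines with increasing PCNA, use your remaining protein to confirm it. If it is human Polη lacking both internal PIP boxes, loaded PCNA can inhibit it, probably by obstructing the primer end, so include reactions without RFC in that run.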